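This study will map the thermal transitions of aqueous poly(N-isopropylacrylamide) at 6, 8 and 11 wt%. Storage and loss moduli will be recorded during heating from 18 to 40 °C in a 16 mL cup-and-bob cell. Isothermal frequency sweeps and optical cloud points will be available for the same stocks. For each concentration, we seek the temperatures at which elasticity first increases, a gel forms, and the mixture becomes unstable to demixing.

A ramp records the sensor's temperature, which differs from the sample's by approximately rate × (sample lag − sensor lag). Fast runs can therefore underestimate transitions. Because this explanation is unverified and results vary between laboratories, the analyst must check our cell against a submerged thermocouple.

The primary analysis will compare G′ upturns from fresh aliquots at 0.2, 0.4, 0.8 and 2 °C/min, measured at 5 rad/s. We will state the direction of drift and admit only slow rates whose onsets agree within repeatability. Without such a plateau, slower runs will be added.

An upturn that holds across 1–30 rad/s will be designated the pre-gel onset, since it can precede both gelation and turbidity.

Gelation will be assigned where isothermal tan δ is frequency independent, giving n = 2δ/π with δ in radians. On ramps, we will locate G′/cos(nπ/2) = G″/sin(nπ/2), because the unscaled crossover can miss by several degrees.

Provided gelation precedes clouding, we will plot [G″²/(G′T)]^(2/3) against 1/T, with T in kelvin, and fit the last linear segment between those events. Its zero gives the reciprocal spinodal temperature, and that temperature will be compared with the local G″ minimum.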